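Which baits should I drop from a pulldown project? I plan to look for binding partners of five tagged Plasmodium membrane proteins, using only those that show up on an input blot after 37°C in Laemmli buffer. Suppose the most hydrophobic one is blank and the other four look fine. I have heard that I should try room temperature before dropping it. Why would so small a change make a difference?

The cause is unsettled. Hydrophobic proteins can aggregate when heated in SDS, and proteolysis during warming is another candidate. Room temperature could help with either. A marginal band can also come and go with preparation, transfer or exposure, in which case temperature would not reliably matter.

The observation itself is that a very hydrophobic protein in Plasmodium lysate can be invisible after 37°C yet visible after room-temperature incubation, while other multipass proteins blot well warm. It comes from hands-on work with one protein, without a paired comparison. Your four good baits therefore cannot vouch for the fifth.

Make its lysate with protease inhibitors and digest with DNase I to reduce viscosity. Add an equal volume of 2X Laemmli buffer and leave it on the bench, starting with 45 minutes. Run it next to untagged lysate and look for a faint band, including about a fifth below the predicted mass.

Leave the other four at 37°C, and keep the fifth on your bait list if this aliquot shows a tag-specific band.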